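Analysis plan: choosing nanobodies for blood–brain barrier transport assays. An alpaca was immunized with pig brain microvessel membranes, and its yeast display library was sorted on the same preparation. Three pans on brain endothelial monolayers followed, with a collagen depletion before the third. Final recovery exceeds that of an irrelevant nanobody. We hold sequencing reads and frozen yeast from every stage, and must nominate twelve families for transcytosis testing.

Existing read enrichment will not determine the shortlist. Both the immunogen and the monolayers can contain extracellular matrix, so matrix binders may outnumber surface binders. Either kind beats the irrelevant control, and one late collagen depletion probably missed most matrix specificities.

We will first measure binding to endothelial matrix, prepared by decellularizing our own cultures without enzymes. Unless this is at background, selection will restart from the membrane-sorted stock. In every round, including the first, induced yeast will rock on blocked matrix for two hours at 4°C in PBS with 1% BSA. Unbound yeast and two washes will pass to live cells for two hours, followed by three washes. Both bound fractions will be counted, but only the cell fraction regrown.

Recovery is yeast recovered divided by yeast applied to that substrate. We will resequence and rank families once cell recovery is well above both matrix recovery and the irrelevant control. Because support for this procedure is limited, each nominee must also prefer cells to matrix and, as soluble protein, bind live cells and brain sections.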